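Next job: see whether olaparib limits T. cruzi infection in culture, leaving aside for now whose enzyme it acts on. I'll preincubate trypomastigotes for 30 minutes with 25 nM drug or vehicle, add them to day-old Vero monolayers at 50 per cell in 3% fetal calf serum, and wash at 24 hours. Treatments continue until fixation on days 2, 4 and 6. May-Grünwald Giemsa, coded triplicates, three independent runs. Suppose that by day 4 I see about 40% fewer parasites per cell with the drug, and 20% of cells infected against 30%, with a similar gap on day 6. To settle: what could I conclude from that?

What I'm counting is stained parasites relative to host cells, so either number could move the result. Could olaparib kill infected Vero cells, or increase the uninfected population? Going from 30% to 20% infected would require selectively losing roughly 40% of infected cells, or having half again as many cells overall. Neither seems likely at 25 nM, and I can check cells per field on the same slides.

Leftover trypomastigotes stuck to the monolayer could inflate early counts, but by day 4 I'm scoring recognisable intracellular amastigotes in equally washed cultures. Giemsa staining doesn't depend on PARP activity, so an inactive drug should give matching counts.

I could also overread the two measures as separate effects. If parasites per cell includes all cells, the fall in infected fraction explains most of the 40%, leaving only about 10% fewer per infected cell.

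I could conclude that 25 nM olaparib modestly limits T. cruzi infection in Vero cultures, with the reduction persisting through day 6. I couldn't yet assign the stage, because exposure spans entry, replication and, by day 6, probably reinfection. A gap already present on day 2 would favour entry or early establishment, and comparing pretreatment alone with drug added after the wash would test that.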